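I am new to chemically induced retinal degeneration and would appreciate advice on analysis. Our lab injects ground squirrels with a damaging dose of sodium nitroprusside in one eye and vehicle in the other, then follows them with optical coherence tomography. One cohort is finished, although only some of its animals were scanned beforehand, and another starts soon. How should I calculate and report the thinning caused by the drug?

Avoid using the difference between eyes as your answer. Nitroprusside at damaging doses can affect a squirrel's vehicle-injected retina, and whatever thinning the eyes share disappears from that difference. You need each eye's starting thickness and a reference group that received no drug.

Set up the coming cohort as follows.

1. Randomly reserve animals for matched vehicle injections in both eyes, keeping age and season comparable. This is the most important addition. Treat the rest as before, with enough to cover nonresponders.
2. Obtain bilateral scans before dosing and 1, 3, 7, 14, and 21 days afterward. Early distortion takes one to two weeks to subside, so base thinning estimates on day 14 and later.
3. Collect volumes and measure the outer retina at several sites aligned across visits. Note disrupted bands and lesion boundaries, as the injury is uneven.
4. Compute (baseline − follow-up)/baseline for every eye. The drug effect is the mean for nitroprusside eyes less the mean for vehicle-only animals, with the animal as the statistical unit.
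5. Make the same comparison for the treated animals' fellow eyes. Use readers who do not know the assignments, and give the number of affected eyes beside the averages.

For the finished cohort, begin by searching the fellow-eye scans for lesions. Where baselines exist, calculate each eye's change separately. Elsewhere, compare both eyes with matched, unexposed squirrels if you have them. With neither reference, you can report only how much thinner the treated eyes were than their fellows, adding that this may underestimate the drug's effect. Similar thickness on both sides does not show that the injection failed.

Please do not scale up the old numbers to compensate. Contralateral injury is only sparsely documented and its average size is unknown. Your new controls will let you check for it yourself.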